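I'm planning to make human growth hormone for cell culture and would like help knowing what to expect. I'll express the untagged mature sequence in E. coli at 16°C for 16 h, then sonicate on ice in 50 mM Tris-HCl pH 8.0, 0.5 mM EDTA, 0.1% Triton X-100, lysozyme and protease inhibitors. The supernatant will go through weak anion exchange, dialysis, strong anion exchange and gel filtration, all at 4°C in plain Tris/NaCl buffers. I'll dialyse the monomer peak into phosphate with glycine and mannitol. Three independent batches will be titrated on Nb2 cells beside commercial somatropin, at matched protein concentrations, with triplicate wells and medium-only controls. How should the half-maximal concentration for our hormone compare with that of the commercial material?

The half-maximal concentrations should be about the same, within normal assay variation of roughly twofold, with parallel curves and similar maxima.

Could extraction leave the hormone soluble but misfolded? That is unlikely here. Triton X-100 at 0.1% is nondenaturing, sonication on ice is routine, and cold Tris/NaCl buffers are gentle. Growth hormone is a stable four-helix bundle that needs no glycosylation, and its two disulfides form readily in air without reductant. Ion exchange removes most of the detergent, while collecting the monomer peak excludes aggregates. Even 10% inactive protein would shift the midpoint only about 1.1-fold. Expect all three batches to stimulate Nb2 proliferation much as somatropin does.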